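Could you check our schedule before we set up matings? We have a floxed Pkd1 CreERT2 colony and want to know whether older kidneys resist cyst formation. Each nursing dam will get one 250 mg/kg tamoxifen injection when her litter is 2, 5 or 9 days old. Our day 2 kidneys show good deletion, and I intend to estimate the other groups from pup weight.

Pilot all three days and measure Pkd1 itself, because measured deletion can fall much faster than growth predicts. Expect roughly a quarter of alleles at day 2, but design for 1% or less at day 9. The evidence is thin, so check your own line.

Comparing copies inside and outside the floxed region can undercount deletion, since excised circles may persist. At every age, confirm with a calibrated droplet PCR assay for the recombined junction, collecting at least 100 positives. Fewer cysts suggest resistance only if deletion was comparable.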